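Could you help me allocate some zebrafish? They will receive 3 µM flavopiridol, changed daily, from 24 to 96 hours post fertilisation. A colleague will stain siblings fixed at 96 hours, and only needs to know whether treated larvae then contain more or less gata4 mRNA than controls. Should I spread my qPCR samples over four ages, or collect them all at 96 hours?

Days of dosing followed by one reading would normally give me pause, because sustained effects often fade, probably through adaptation. Gene silencing by a hairpin RNA in the microbe Schizochytrium, for instance, weakens as the culture ages. With flavopiridol, phosphorylation of CDK9's target can recover and gata4 can swing from low to high. Anyone inferring how CDK9 regulates the gene therefore needs both measurements, early and at harvest.

That error, however, requires treating the late value as evidence of what low kinase activity does. Your colleague just wants to know how much transcript is there at fixation. Any rebound will be in the stained siblings too, and belongs in your answer. Collect everything at 96 hours, with vehicle controls, and spend the larvae on replicates from independent clutches.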